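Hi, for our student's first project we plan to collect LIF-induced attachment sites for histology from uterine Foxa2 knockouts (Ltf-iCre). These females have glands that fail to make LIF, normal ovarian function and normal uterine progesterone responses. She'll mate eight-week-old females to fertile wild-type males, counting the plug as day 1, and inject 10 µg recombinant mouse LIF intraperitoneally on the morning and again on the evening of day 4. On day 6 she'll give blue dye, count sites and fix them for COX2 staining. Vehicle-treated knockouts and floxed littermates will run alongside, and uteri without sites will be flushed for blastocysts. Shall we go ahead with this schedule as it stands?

Let's start with the embryos. Ovarian function is normal and the sires are fertile, so we expect ordinary ovulation and fertilization, with blastocysts in the uterus on day 4. Every embryo inherits a wild-type paternal Foxa2 allele, so embryonic loss of the gene is not a concern. Progesterone responses are intact, so the uterus should be primed and waiting for the missing glandular signal.

Next we have the LIF. The natural pulse comes on day 4, ahead of attachment that night. Injected protein is cleared fairly quickly, but morning and evening doses bracket that window, and 10 µg intraperitoneally is a substantial dose that can reach the luminal epithelium through the circulation. A student might occasionally inject into gut or bladder, though two doses make a complete miss less likely. We might also worry that the glands supply other things needed for decidualization. That would matter much more with a neonatal deletion that leaves no glands, whereas these females retain theirs and we need only the earliest stages.

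Could we get sites that owe nothing to the injection? Ltf-iCre becomes active around puberty, so incomplete deletion is conceivable in young females. However, these are sexually mature, their glands are known not to make LIF, and the vehicle group would expose any escape.

By day 6, even slightly delayed sites should show blue bands. They will probably be a little past initial attachment, with early decidua, and COX2 should still be detectable around the embryo, increasingly on the mesometrial side. The floxed littermates give us the reference for staging. Flushing could dislodge embryos and damage the epithelium, but we flush only uteri without sites, so the histology samples are untouched. Recovering blastocysts then separates failed attachment from a mating that produced no embryos.

We are left with little risk beyond the usual plugged female that isn't pregnant, so we should go ahead with the schedule as it stands.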